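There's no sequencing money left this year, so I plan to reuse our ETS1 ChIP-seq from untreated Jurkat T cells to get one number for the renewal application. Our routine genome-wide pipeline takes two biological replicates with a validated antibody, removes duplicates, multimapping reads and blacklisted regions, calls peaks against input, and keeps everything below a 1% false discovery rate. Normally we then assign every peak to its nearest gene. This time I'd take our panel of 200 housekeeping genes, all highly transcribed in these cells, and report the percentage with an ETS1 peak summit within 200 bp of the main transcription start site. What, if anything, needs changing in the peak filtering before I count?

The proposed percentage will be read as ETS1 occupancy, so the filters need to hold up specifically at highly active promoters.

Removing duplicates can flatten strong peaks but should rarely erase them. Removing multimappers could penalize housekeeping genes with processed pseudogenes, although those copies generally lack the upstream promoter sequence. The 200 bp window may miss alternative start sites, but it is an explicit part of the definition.

There remains the fact that a 1% false discovery rate measures enrichment over input, and does not promise that 99% of peaks are true binding sites. Whether that calls for another filter depends on where the least credible peaks fall relative to the regions being counted.

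For a factor such as ETS1, which mainly binds accessible DNA, the obvious suspects are peaks in inaccessible chromatin. They could lengthen a genome-wide target list, since nearest-gene assignment gives every peak a gene regardless of distance or activity. The present design already excludes them. All 200 genes are strongly expressed in Jurkat cells, so the DNA immediately around their main start sites will be open, and only summits in those short intervals qualify. Selecting the panel has done the work that a DNase or ATAC overlap would do.

The remaining uncertainties are those of any conventional ChIP-seq measurement. A validated antibody, biological replication, input comparison and routine artefact removal are adequate for a descriptive figure that makes no claim about regulation.

The existing peak set should therefore be used unchanged. Report the percentage of panel genes with at least one ETS1 summit within 200 bp of the main start site, as proposed.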